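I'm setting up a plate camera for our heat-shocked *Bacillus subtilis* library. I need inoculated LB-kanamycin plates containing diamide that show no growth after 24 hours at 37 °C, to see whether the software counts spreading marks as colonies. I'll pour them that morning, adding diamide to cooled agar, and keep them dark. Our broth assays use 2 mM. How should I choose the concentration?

Diamide breakdown is the usual concern, but fresh, cool pouring and darkness take care of that.

The handy choice is your broth dose, although a figure moved between conditions can be badly off. This one overshoots on agar, probably because separated cells cannot jointly clear the compound. That ruins a mutant selection, which works near 200 µM, with satellites at 100 µM and no colonies for 40 hours at 400 µM.

For overshooting to matter, though, you would have to want some colonies, and you want none. A dose that is harsher than it looks gives you the same blank plate. Use 2 mM, with no titration. Spread your normal inoculum, photograph at 24 hours and see whether the software reports zero.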